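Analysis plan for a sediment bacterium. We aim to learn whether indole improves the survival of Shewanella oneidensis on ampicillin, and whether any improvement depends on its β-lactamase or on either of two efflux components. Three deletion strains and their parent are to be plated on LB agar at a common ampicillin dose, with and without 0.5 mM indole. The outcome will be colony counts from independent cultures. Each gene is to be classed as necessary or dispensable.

The customary analysis would class a gene as necessary whenever its mutant gains nothing at 0.5 mM, but that confuses failure at one dose with failure at all doses. In Pseudomonas aeruginosa on ampicillin agar, mutants without the β-lactamase AmpC or the efflux proteins MexB or OprM lack protection at one indole concentration and show it at another. If Shewanella behaves alike, we would misclassify genes.

A protected mutant will be classed as not strictly requiring its gene. Negative results will be followed up as below, starting with one mutant and the parent.

1. We will choose ampicillin doses that reduce both strains' counts strongly and comparably without indole, leaving countable colonies.
2. We will spot serial dilutions at 0, 0.25, 0.5, 1 and 2 mM indole, with and without ampicillin, enclosing each concentration separately to contain vapour. We will go lower if indole alone impairs growth.
3. At 24 hours, we will calculate count with antibiotic ÷ count without it at each concentration, treating empty spots as detection limits. Protection is a reproducible rise above the indole-free fraction. Mutants will be judged only once the parent shows it.
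4. Survivors will be regrown for 24 hours in plain LB and retested without indole. A lasting gain will be treated as a sign of stable resistance.
5. Recovery at 0.5 mM will prompt matched inhibition for the other mutants. Recovery only elsewhere will prompt titration of every negative one.
6. If only the parent responds, we will add 0.05 and 0.1 mM. A requirement within this range will need continued absence of protection and its return when the gene is restored.

A collaborator asks, "Can we count on the extra doses bringing protection back in our bug?"

We cannot. They do so for those three Pseudomonas mutants, but the matter is unsettled for Shewanella, and a gene could truly be needed. The series is how we tell, so we will run it before calling any gene necessary.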